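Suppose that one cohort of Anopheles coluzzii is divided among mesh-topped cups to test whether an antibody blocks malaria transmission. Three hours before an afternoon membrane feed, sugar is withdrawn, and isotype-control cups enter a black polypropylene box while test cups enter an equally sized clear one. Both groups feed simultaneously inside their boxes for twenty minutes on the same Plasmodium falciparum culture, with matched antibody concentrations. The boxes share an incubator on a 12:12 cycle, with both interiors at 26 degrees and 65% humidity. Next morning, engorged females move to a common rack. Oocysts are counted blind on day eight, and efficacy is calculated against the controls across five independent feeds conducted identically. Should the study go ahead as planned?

Our two boxes match in temperature and humidity, but the black one blocks the incubator's light. Control mosquitoes therefore enter darkness three hours before the afternoon feed, while test mosquitoes remain lit until the normal dusk. The controls also miss any dawn light before transfer. Anopheles coluzzii is a night biter, and light directly suppresses its feeding as well as setting its clock, so the groups may be in different physiological states when the blood arrives.

Keeping only engorged females removes those that refused to feed, but it does not equalize meal size, and it may select different subsets from each group. If darkened controls take more blood, they ingest more gametocytes and could develop more oocysts. For example, a 20% smaller meal in the test group could look like roughly 20% blocking by an inert antibody. Digestion and immune activity also follow daily rhythms, and the lighting differs while parasites are fertilizing and becoming ookinetes. Those effects could push either way, so we could not simply subtract the bias afterwards.

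Could the clear box also warm up under the lamps? Both interiors are stated to be at 26 degrees, so we can set that aside. Gametocytes lose infectivity as blood cools or stands, but simultaneous feeds from one culture expose both groups equally. Blind counting prevents scoring bias, and the common rack equalizes later development, although by then the early events have already happened.

Five independent feeds will capture variation between cultures. However, the antibody is paired with the clear box every time, so replication would only make any lighting effect look more convincing.

The study should not proceed in this form. We can be certain that treatment and lighting are confounded, even though the size of the resulting error is unknown. Putting both groups in identical boxes, preferably black to encourage feeding, on the same schedule removes the problem, and the rest of the protocol can stay.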